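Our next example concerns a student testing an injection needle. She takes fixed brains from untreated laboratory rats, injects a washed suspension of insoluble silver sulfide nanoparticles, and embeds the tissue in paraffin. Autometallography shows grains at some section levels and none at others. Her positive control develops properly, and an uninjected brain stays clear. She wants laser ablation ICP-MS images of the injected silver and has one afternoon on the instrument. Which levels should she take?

She should take the levels that stained and map their adjacent sections. Choosing by the stain is a sound use of her afternoon.

Recall when that choice goes wrong. In tissue that has accumulated metals over a lifetime, some may be present in forms that the developer cannot act on, such as organic compounds. Ablation registers those anyway, so a clean slide may sit beside a positive map, and you have to examine every case both ways.

Now look at what she injected. It was silver sulfide, exactly the kind of deposit that autometallography develops, and it went into fixed tissue with no metabolism to transform it. With the form settled, the comparison comes down to sensitivity, and there the stain wins comfortably. A level without grains is very unlikely to yield a silver image. She also has no need to strip silver chemically to identify the grains, since she supplied the metal and the uninjected brain is clear.

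So she records silver-107 with her ordinary blanks, remembering that the faintest stained margins may fall below the instrument's reach.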